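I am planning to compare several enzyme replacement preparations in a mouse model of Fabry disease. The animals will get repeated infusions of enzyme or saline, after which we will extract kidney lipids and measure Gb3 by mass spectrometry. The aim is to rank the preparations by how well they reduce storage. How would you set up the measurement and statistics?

Your choice of kidney determines the endpoint. Unlike mouse heart and liver, it holds plenty of Gb3 whose ceramide has one or two added hydroxyls, and α-galactosidase A leaves that material almost untouched. Even an excellent preparation may only halve the total, so good and middling ones will score much alike.

Set the instrument to capture non-, mono- and di-hydroxylated species from roughly C16 to C26, unsaturated chains included. Use pooled control and treated extracts to lock the list and structural assignments. After correcting for internal standard and protein, add up each class within each mouse.

Base your ranking on the non-hydroxylated sum, using ratios of geometric means with confidence intervals. Alongside it, show all three classes and the total as percentages of saline, so nobody concludes that the kidney has been cleared.

Include wild-type animals, because preparations that all reach their baseline need retesting at a lower dose. This advice rests on limited work in males, so see whether the hydroxylated classes really hold steady, especially with females or longer treatment.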